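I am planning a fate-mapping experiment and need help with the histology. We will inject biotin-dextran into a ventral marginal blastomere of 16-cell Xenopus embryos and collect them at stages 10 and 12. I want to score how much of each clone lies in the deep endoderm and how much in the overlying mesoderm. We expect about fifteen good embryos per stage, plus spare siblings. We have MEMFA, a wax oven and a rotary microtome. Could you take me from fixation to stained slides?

Gastrulae are small but full of yolk, and yolky early stages are reported to section better after overnight clearing. The most important choice in your plan is therefore **12–16 hours in xylene**. Their size and the usual fear of brittleness would suggest about 30 minutes. Yolk may exchange solvents slowly, though, leaving alcohol that excludes wax from the deep endoderm you need to score.

1. Fix the embryos in MEMFA for at least one hour.
2. Transfer them to 70% ethanol for 24 hours.
3. Dehydrate in absolute ethanol for one hour, then in absolute isopropanol for one hour.
4. Place them in pure xylene in the evening and leave them for 12–16 hours. Room temperature is a reasonable default.
5. Next morning, infiltrate with paraffin at 65°C for one hour. Embed, cut at 8–10 μm, and mount the sections.
6. Take the slides through xylene, absolute ethanol and 70% ethanol, for two minutes each. Wash in Tris-buffered saline at pH 7.5.
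7. Incubate overnight at room temperature in streptavidin–alkaline phosphatase diluted 1:5,000.
8. Wash, then equilibrate in phosphatase reaction buffer at pH 9.5.
9. Develop overnight in 10% BM purple at 4°C in the dark.

Rehearse on the siblings, looking for vegetal yolk that stays put and an unbroken blastocoel roof. A soft or missing centre should make you question dehydration, clearing or infiltration before you consider less xylene.

The support is qualitative and comes from a single laboratory. The mechanism is unproven, and the time range has not been shown to be optimal. To tune it, split one batch between clearing times, hold everything else constant, and compare each embryo's proportion of intact sections. Biotin-dextran survives this processing, but any other label needs its own check. The benefit is also not established for other fixatives, longer periods in hot wax or older, yolk-poor tissue.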